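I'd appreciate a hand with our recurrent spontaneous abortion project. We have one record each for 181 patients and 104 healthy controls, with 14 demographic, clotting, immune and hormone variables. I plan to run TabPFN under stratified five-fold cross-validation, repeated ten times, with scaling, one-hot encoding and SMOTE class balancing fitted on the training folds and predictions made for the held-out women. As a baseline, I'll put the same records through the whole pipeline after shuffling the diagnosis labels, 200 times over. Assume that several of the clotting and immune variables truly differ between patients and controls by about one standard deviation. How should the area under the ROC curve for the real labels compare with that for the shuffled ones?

The real labels should give a much higher area under the curve, roughly 0.85 to 0.95, while the shuffled labels should centre on 0.5.

A single normally distributed variable that differs by one standard deviation gives an area of about 0.76. Three independent variables of that strength give about 0.89, and five give about 0.94. Correlation among the clotting and immune measures would pull this down, perhaps towards 0.8, but 285 women are enough for TabPFN to learn effects of this size.

Shuffling breaks the link between the measurements and diagnosis. With your group sizes, most shuffled runs should fall between roughly 0.4 and 0.6. The real result should exceed all 200, giving a permutation p value of 1/201, or about 0.005.

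SMOTE could in principle teach the classifier artificial patterns, since it creates controls by interpolating between real ones. To inflate your score, though, information from held-out women would have to enter training. You fit it only on training folds and have one record per woman, so that route is closed. Any artificial patterns are tested against real, unseen women and would tend to cost a little performance. Balancing adds only about 62 synthetic controls to 83 real ones per fold, which is very unlikely to obscure such strong differences. The shuffled runs also go through the same procedure, so the wide gap will reflect real separation between your groups.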